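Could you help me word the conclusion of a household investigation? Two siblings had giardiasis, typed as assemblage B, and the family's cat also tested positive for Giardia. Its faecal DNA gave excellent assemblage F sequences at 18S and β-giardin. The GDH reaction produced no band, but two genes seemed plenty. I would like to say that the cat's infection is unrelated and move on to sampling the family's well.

The reaction that failed, GDH, was your best chance of seeing the children's assemblage in this cat. The 18S and β-giardin assays often miss B in a mixture, and both can return flawless F sequences while doing so. You cannot yet call the infections unrelated.

1. Extract again, preferably from fresh faeces as well, and repeat GDH. It often fails, so consider adding assemblage-specific PCRs.
2. Include controls containing a little B DNA in excess F, and likewise for A. Evidence on these biases is sparse, and they may vary with primers.
3. Keep the children's DNA away from this work, run blanks and confirm any B independently.
4. If B is reliable at even one locus, report probable mixed F and B carriage. If assays that pass the mixture controls work on the cat's sample and find neither A nor B, report none detected.

Until then, write: "The cat carries assemblage F; co-infection with a zoonotic assemblage is undetermined." Sample the well anyway. Even finding B would not show that the cat infected the children, since all three could share a source.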